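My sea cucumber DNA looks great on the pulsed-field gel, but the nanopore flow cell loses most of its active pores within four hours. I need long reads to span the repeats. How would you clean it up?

I'd do a high-salt CTAB cleanup, because the likeliest culprit is sulfated polysaccharide, which is abundant in sea cucumber, copurifies with DNA and doesn't show on your gel.

Start with 10 µg or more, as you may lose half. Bring it to about 0.7 to 0.8 M NaCl, then add CTAB to 1%, keeping the salt up so the DNA stays soluble. Warm at 60 °C for 10 minutes and extract twice with chloroform:isoamyl alcohol (24:1), rotating gently and leaving the interface behind. Add 0.7 volumes of room-temperature isopropanol and spool the DNA out, since spinning brings contaminants down too. Wash twice in 70% ethanol and dissolve overnight in 10 mM Tris, pH 8, using wide-bore tips throughout. Aim for a 260/230 of 2.0 to 2.2 and similar NanoDrop and Qubit readings, although good ratios don't exclude polysaccharides.

The other candidate is the DNA itself, because very long molecules and some repeats block pores. If yours is viscous or mostly above 100 kb, shear it to 30 to 50 kb, which still spans most transposons, and remove short fragments with a Short Read Eliminator kit. Comparing sheared and unsheared cleaned aliquots on Flongles or used flow cells will tell you whether length matters.

Look at the old run's pore activity too. A buildup of unavailable pores means blocking, which a nuclease wash often reverses. Good recovery points to DNA stuck in the pores, while permanent loss suggests contaminants, residual detergent or bubbles. Make enough ligation library for three or four loads, and wash and reload when active pores fall to about a third.

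If it still dies early, re-extract from fresh sperm or gonad with a Nanobind kit or Genomic-tip, avoiding body wall. Should clean DNA from that block too, PacBio HiFi is the fallback, with reads of around 15 to 20 kb.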